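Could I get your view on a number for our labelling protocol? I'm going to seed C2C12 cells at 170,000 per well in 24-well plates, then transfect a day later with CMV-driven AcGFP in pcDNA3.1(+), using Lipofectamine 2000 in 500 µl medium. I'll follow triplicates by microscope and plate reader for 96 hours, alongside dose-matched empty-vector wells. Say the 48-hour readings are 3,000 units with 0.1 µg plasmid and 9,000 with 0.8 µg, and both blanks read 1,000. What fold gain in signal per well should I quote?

The signal starts as plasmid, some of which stays in the medium or is degraded in endosomes, while a fraction reaches nuclei and is transcribed. The resulting AcGFP must then fold, mature and remain in the well until reading. Losses or saturation along this route mean that eight times the DNA need not give eight times the fluorescence, but they are part of the real yield being measured.

One possible loss is that making a foreign protein burdens the cells, slowing growth or causing bright cells to detach. Empty-vector wells would not reproduce this. AcGFP is generally well tolerated over 48 hours, however, and 0.8 µg is a standard Lipofectamine 2000 DNA dose for this format. At this seeding density, the cultures should also be near confluence by transfection, leaving little growth to lose. Even if some cells were lost, the reading would still give the signal per well, although it would not give expression per cell.

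The last step is subtraction of light from medium, plastic and cellular autofluorescence. Cell loss peculiar to the AcGFP wells could make their true background slightly lower than the blank. Even a 200-unit drop at the high dose would only move the ratio from 4.0 to 4.1. The identical blanks also indicate that the larger transfection dose adds no appreciable background of its own.

The corrected signals are 9,000 − 1,000 = 8,000 units and 3,000 − 1,000 = 2,000 units. The figure to quote is a fourfold gain in background-subtracted fluorescence per well at 48 hours, for an eightfold increase in plasmid from 0.1 to 0.8 µg.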